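I would have assumed, like anyone studying membrane proteins, that a protein with a lipid anchor must move into the detergent layer of an extraction. Apparently aggregated ones partly stay in the water and look anchorless, probably because the lipid is buried. Unfolding them with guanidine first moves nearly everything across.

What I take from this is that a test which works on free molecules can fail on the same molecules once they are gathered together.

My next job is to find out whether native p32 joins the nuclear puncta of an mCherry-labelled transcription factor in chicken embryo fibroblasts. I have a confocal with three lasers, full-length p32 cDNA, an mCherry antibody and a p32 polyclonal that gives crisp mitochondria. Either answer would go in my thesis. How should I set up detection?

I too would be looking inside an assembly with a test proven outside it, where the necessary handle may be out of reach. My epitopes correspond to the lipid, and my puncta to the aggregates, so I could wrongly write that p32 is excluded. Unlike the anchor people, I have no established unmasking treatment, nor even a settled cause.

A p32 antibody can label nucleoplasm and cytoplasmic clumps and still overlook puncta. Staining mCherry would only show penetration. I need puncta that demonstrably contain p32. My full-length construct should go to mitochondria, so I'll remove roughly 75 N-terminal residues and put GFP there. From the first experiment, I'll coexpress it with the factor and stain with my polyclonal in far-red. Only if the antibody follows GFP into those puncta will I call a negative "no detectable enrichment".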